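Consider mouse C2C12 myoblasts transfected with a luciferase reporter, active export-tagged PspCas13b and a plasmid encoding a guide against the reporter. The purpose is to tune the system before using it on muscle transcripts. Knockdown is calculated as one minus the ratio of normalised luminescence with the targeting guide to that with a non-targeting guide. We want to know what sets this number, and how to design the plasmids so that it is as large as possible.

Luminescence falls when loaded Cas13 meets the message. In the cytoplasm, the amount of loaded enzyme cannot exceed the smaller of two pools, local protein and local guide. An export tag enlarges the first. The second equals total guide multiplied by its cytoplasmic fraction, and for U6 that fraction is small. We therefore need a transcript that the cell exports.

U1 snRNA is capped and exported, then re-imported by way of its Sm site. The design follows from keeping only the outward journey.

1. To obtain capping and export, use about 400 bp of human U1 promoter.
2. To fix the start site, begin with adenosine.
3. To avoid re-import, substitute a 30-nucleotide spacer and direct repeat for the entire snRNA, removing the Sm site along with stem-loop 4.
4. To form the end, retain about ten native downstream nucleotides and the 3′ box.

The same reasoning keeps U6 and nuclear Cas13 for splicing targets. Since the benefit is established only in human lines, measure knockdown in myoblasts with one spacer under both promoters, using separate non-targeting controls.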